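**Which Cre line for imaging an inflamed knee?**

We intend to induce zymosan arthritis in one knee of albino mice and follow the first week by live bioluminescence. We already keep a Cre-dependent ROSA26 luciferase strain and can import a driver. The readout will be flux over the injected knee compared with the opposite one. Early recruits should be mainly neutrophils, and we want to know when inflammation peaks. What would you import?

Most people would reach for S100A8-Cre to match the neutrophils, but I would not commit a cohort on that reasoning. In live albino mice with primed mycobacterial uveitis in one eye, the infiltrate is also mostly neutrophils, and that driver gives no trustworthy acute contrast between sides. LysM-Cre gives a modest contrast, strongest at about two days. Why they differ is still open, as is whether the same ranking applies to joints, so treat this as a risk to check in your knees.

I would try LysM-Cre first. Image several induced mice and vehicle-injected shams before injection and at your expected myeloid peak, leaving the opposite knees alone. Confirm arthritis independently, for example by histology. As a starting normalization, divide each knee's flux by that of a fixed patch of fur and subtract the uninjected side's ratio. Look for a consistent excess over baseline and sham differences, since a couple of bright joints is insufficient.

The light will be a relative measure of myeloid cells generally, so use Ly6G staining for the neutrophil fraction. Proceed with LysM-Cre if it passes, and do the time course by flow cytometry if it does not.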